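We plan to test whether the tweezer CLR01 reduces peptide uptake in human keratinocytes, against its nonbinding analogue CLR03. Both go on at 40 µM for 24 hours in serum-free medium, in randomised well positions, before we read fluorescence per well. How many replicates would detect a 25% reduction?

Plate position is the usual worry, but randomising covers that. More important, your only reference is another chemical treatment. If it depresses the signal too, the difference shrinks however often you repeat it. A weak bacterial promoter can similarly vanish against a no-insert reporter that, for unknown reasons, reads above the true background. Should CLR03 cost you a quarter of your cells, your reduction would disappear.

In serum-free fibroblasts, CLR03 lowers 24-hour viability above about 16.7 µM, while CLR01 is tolerated at 50 µM. For keratinocytes that is only a suspicion, so titrate both from 5 to 50 µM using MTT and nuclear counts. Match doses where both retain 90% of vehicle viability, compare higher tolerated CLR01 doses with vehicle, and calculate replicates from pilot variation in those comparisons.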